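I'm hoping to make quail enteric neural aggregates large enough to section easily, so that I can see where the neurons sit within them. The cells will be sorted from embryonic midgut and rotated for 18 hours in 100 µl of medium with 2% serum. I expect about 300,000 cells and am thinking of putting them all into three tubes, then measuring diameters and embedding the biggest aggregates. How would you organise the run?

Three tubes would put you at 1.0 million cells/ml, a density that gives large numbers of small aggregates. Diameter holds roughly steady from 0.17 to 0.5 million cells/ml, drops at 0.67 million and drops further at 1.0 million.

Spread the cells over ten tubes instead, with 30,000 in each 100 µl. Fill them from one mixed suspension and give them the same speed and duration. To gain size, extend the incubation. Average diameter keeps rising to at least 48 hours, although sizes become more varied, which you can tolerate if you are picking specimens to section.

The reason dense suspensions behave this way has not been established. They may start many clusters at once, which use up the free cells and then merge poorly. Formed aggregates do pick up few new cells, but that does not prove the idea. Crowding might instead deplete or acidify the medium and impair survival or adhesion. Neither explanation changes your plan. Seed at 0.3 million cells/ml and collect at 48 hours.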